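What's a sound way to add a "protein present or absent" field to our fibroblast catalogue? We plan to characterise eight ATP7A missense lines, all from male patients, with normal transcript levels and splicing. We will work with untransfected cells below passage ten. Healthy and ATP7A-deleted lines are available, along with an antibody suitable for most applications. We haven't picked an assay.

Best answer: A second, healthy allele masking the variant would be the usual worry, but ATP7A is X-linked and your donors are male.

The harder issue is that "absent" will rest on not seeing something. Where visibility demands more than presence, that category swells. In the fly ovary, a reporter stays invisible in some cells where its driver still silences genes, probably because weak activity suffices for silencing but not for fluorescence.

For endogenous ATP7A, immunostaining demands a dense pool in the trans-Golgi network. Variants scattered elsewhere would enter your catalogue as nulls and mislead everyone who ordered them.

Fill the field by Western blot, running all eight lines beside the healthy and deleted controls, and record each band as normal, reduced or undetectable. If a line later fails to stain, its normal RNA should make you suspect poor Golgi localisation before degradation. With a normal band, list it as "present, not concentrated in the Golgi".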